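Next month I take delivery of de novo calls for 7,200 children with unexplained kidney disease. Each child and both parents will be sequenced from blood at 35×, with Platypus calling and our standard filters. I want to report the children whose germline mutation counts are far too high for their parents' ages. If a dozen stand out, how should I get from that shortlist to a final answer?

Expect roughly half your extreme outliers to be false. When most of a parent's blood cells lose the transmitted allele across a region, inherited variants there look new and survive standard filters.

Plot each outlier's calls by position. Within any cluster, compare the parents' ratios of heterozygous to homozygous genotypes. A drop in one parent means the calls are probably inherited, so exclude that trio. Remove poor-quality trios too, then refit the parental-age model, because both kinds can hide real outliers. Report the children who stand out after that refit.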